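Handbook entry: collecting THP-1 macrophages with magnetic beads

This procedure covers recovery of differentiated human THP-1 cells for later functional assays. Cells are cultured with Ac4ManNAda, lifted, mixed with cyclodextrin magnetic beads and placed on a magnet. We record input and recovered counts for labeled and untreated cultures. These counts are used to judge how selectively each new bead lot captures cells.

Check whether labeling activates the cells before approving beads.

1. Without beads, compare vehicle, Ac4ManNAda, amantadine (up to 800 µM), ManNAc (five times the labeling dose) and lipopolysaccharide. A response to amantadine but not ManNAc implicates adamantane.
2. Measure CD11b, CD86 and F-actin against vehicle. Labeling raises all three in RAW 264.7 cells, the latter two to about lipopolysaccharide levels, without inducing nitric oxide. THP-1 behavior needs checking.
3. Score selectivity as labeled-cell recovery with cyclodextrin beads minus recovery with plain beads. An untreated-cell baseline would count activation-driven stickiness as recognition.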